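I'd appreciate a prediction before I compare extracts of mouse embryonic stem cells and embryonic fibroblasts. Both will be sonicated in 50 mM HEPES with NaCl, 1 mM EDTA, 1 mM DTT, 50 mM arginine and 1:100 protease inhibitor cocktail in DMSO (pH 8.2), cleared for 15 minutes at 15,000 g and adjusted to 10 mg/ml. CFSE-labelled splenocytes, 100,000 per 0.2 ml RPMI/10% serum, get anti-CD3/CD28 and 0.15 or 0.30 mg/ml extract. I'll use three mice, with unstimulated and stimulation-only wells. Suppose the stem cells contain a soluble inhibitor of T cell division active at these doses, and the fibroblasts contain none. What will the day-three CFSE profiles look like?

CFSE halves with each division, so anything that slows or kills T cells can leave a bright peak. The first candidate besides your inhibitor is the lysis buffer, which makes up 1.5% or 3% of each well. At the higher dose, that gives 0.03% DMSO, 30 μM DTT and 1.5 mM extra arginine, all ordinarily tolerated, and the medium will buffer the pH. The protease inhibitors end up at about 1:3,300, probably too dilute to block division. EDTA at 30 μM barely affects calcium or magnesium, although it could bind some zinc and slow growth. Any such effect would appear with both extracts, and a buffer-only well would identify it.

Lysates also contain nucleic acids and other material that could stimulate B cells or stress the culture. Gating on live T cells and recording their numbers will keep bystander division or death from being misread. Without a stem cell inhibitor, I would expect both extracts to give profiles close to stimulation alone.

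Under your assumption, unstimulated cells should show one bright peak, while stimulation-only wells show a ladder of roughly two to five divisions, with few undivided cells. Fibroblast extract should look much the same at both doses. Stem cell extract should leave a larger undivided peak and fewer cells in late generations, probably more markedly at 0.30 than at 0.15 mg/ml. Whether the higher dose approaches the unstimulated profile depends on the inhibitor's potency.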